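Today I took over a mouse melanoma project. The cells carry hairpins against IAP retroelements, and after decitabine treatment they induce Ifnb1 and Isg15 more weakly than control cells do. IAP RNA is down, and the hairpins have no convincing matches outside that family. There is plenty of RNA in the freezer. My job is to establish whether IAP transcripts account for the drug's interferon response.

I cannot credit IAP yet. Weaker interferon signaling might quiet unrelated retroviral promoters, which sequence matching would never reveal. That mechanism is unproven, so I will measure what actually fell.

I will assay about five other decitabine-responsive endogenous retrovirus families, including distant ones, with primers that cannot amplify IAP. Each hairpin gets tested separately, with and without drug, alongside no-reverse-transcriptase wells. The remaining fraction is 2^(−ΔΔCt), against reference genes and non-targeting cells. A family is spared only if its confidence interval excludes a meaningful drop. If others fall, my conclusion must name them too.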